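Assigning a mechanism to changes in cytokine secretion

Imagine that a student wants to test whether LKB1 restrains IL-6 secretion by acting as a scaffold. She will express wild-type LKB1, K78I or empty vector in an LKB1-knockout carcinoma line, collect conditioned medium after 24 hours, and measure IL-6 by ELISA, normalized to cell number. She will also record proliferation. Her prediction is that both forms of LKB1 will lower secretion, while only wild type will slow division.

A hasty reading of that outcome would credit scaffolding with an effect that could be catalytic. K78I reportedly has about one tenth of wild-type activity, and it can fail in a growth assay while rescuing something else. Its residual activity also moves transcription toward the wild-type state, whereas cells with inactive D194A stay closer to the knockout. That is reason to test D194A on secretion before drawing a conclusion.

The student should add a D194A line and match protein levels across the LKB1 constructs. She should blot LKB1 and phospho-SIK in all four lines, with wild-type lysate diluted into knockout lysate as a scale. Phospho-SIK above empty vector confirms K78I activity, but an undetectable signal does not excuse dropping D194A. Poor D194A expression or raised phospho-SIK in that line must be resolved first.

Provided wild type lowers IL-6, three readings follow. If neither mutant does, more activity is probably needed, and if only K78I does, residual activity probably suffices. Both readings require normal localization and partner binding by the failing mutant. She should propose a kinase-independent role only if D194A lowers IL-6 too.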